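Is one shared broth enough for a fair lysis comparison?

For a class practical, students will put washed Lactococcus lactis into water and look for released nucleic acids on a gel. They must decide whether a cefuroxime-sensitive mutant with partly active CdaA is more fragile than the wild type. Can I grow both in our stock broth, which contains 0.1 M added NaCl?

Most people would use the stock broth, reasoning that identical treatment makes the test fair. But growing with that much NaCl protects this mutant against later lysis in water, and the protection survives washing. Your students could see similar lanes and draw the wrong conclusion.

Prepare unsalted glucose-yeast extract medium instead, with 10 mL of 0.1 M K2HPO4 and 13.3 g apiece of yeast extract and glucose per liter. Reserve salt for a labeled rescue control, and give every bench mutant and wild-type cells grown without it.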